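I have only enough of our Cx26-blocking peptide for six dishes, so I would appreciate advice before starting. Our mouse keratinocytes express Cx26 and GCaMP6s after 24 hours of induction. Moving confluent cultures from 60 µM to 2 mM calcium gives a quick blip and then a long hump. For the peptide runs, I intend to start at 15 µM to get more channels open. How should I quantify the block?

Keep your 60 µM buffer. That long hump provides most of the area you will measure, and it can vanish when preincubation calcium falls to around 20 µM. It may reflect an intracellular amplifier that deprivation disables, so you could open more channels and still make the peptide's effect harder to see. The mechanism and exact boundary are unsettled. Explore other concentrations only on spare dishes, judging them by separation between vehicle and 100 µM flufenamic acid.

For the real runs, equilibrate each dish for 15 minutes at room temperature. Film at 1 Hz for 20 seconds before and ten minutes after raising calcium to 2 mm final concentration, meaning 2 millimolar. Finish with about 0.4 µM ionomycin and verify that it clearly tops both peaks.

Subtract baseline, average over cells, divide by the peak ionomycin increase, and integrate from calcium addition until just before ionomycin. Report 100 × (1 − peptide area / vehicle area) as percent signal reduction, which need not equal the percentage of channels blocked. Include uninduced dishes, and check any below-baseline responses by dye uptake.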